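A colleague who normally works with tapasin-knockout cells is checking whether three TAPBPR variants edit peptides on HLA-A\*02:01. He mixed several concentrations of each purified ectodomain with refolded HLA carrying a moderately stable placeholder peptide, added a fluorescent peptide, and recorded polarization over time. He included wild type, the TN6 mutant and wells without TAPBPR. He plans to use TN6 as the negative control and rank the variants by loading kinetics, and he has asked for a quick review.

The HLA in these wells is already folded when it meets the purified TAPBPR. That is the setting in which TN6 is an appropriate negative control, so his plan is sound.

TN6 becomes misleading when it is overexpressed with its native transmembrane domain and tail in tapasin-knockout cells. There it restores surface HLA-A\*02:01, probably by chaperoning nascent molecules, and a surface-reaching anchor is needed before rescue can stand in for editing. His reactions involve no newly synthesized MHC-I or trafficking, and he has no reason to redesign the constructs.

He can proceed with the ordinary analysis. He should fit each trace to a single exponential, plot the apparent rate against TAPBPR concentration, and take the slope over the linear range. Dividing each variant's slope by the wild-type slope gives its relative exchange activity. The wells without TAPBPR show spontaneous exchange, which should be slow, and TN6 should lie close to them. A reproducibly steeper slope than wild type supports calling a variant a better editor for this allotype and peptide pair.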